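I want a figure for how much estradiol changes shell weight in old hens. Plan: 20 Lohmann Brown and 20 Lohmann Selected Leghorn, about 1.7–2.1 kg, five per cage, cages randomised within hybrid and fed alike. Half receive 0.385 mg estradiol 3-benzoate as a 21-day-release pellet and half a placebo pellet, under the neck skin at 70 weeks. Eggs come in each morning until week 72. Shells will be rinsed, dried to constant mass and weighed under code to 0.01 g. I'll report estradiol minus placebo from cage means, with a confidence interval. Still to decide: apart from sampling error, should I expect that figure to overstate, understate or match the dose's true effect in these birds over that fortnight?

From the hen's side, the experiment begins with being caught, held and implanted. The resulting stress can delay laying and disturb a shell or two, but placebo hens go through the same thing. For this to distort the difference, estradiol would have to alter the stress response substantially and for much of the fortnight, which is unlikely after so brief a procedure.

Back in her cage, she receives a nominal 18 µg of estradiol benzoate daily, roughly 10 µg per kilogram. Esterases free the hormone, which joins her own estradiol in acting on gut, bone and shell gland. Could the exposure fade before it is measured? Release need not be perfectly even, but collection ends on day 14 of a 21-day pellet, so she remains under treatment throughout. Each shell takes about 20 hours to form and then holds a fixed record of those conditions. Waiting for collection, rinsing and drying remove essentially none of its mineral. The first morning's shells were partly formed before implantation, but they make up only about a fourteenth of the total, and a gradual onset is itself part of the fortnight's effect.

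Her weakest eggs might also break or fall through the floor unweighed. If estradiol prevented such eggs, their loss would flatter the placebo mean and shrink the difference. As a rough illustration, an excess loss of 1% of eggs, each with a shell 2 g lighter, would shift the result by 0.02 g on a shell of about 6 g. Serious bias would need markedly unequal losses, which nothing here suggests and a morning tally would reveal.

The figure should therefore match the dose's true effect over that fortnight, apart from sampling error. It can be reported as planned, comparing the eight cage means within hybrid, as the average effect on dry shell weight between weeks 70 and 72.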